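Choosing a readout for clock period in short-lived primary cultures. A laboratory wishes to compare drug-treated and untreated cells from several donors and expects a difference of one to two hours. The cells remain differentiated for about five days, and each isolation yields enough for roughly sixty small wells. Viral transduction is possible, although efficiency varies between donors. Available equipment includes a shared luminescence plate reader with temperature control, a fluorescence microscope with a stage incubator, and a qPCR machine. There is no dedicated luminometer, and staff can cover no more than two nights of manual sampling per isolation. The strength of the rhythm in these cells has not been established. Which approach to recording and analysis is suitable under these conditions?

The best choice is a lentiviral Bmal1 or Per2 luciferase reporter recorded in the plate reader. Period is largely independent of brightness, so variable transduction is tolerable, whereas two nights of qPCR sampling are unlikely to resolve one to two hours.

1. Pilot one isolation to confirm at least three measurable cycles and retained differentiation. Transduce as early as possible, ideally before differentiation finishes, because expression takes two to three days.
2. Use white plates with eight to twelve randomized wells per condition, including vehicle and a period-lengthening control such as 1 µM PF-670462.
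3. Synchronize with 100 nM dexamethasone for 30 to 60 minutes, then change to HEPES-buffered, phenol red-free medium containing 0.1 to 0.5 mM luciferin and the treatments. Seal against evaporation.
4. Book the reader uninterrupted and read every 30 minutes at 37 °C for four to five days.
5. Exclude the first 12 to 24 hours, detrend, and fit damped cosines using preset quality criteria. Compare paired donor means, starting with about six donors and adjusting for the observed variability.
6. If there are only a few shallow cycles, repeat the comparison separately using peaks, troughs, and rising and falling crossings, since changes in waveform can mimic a shift of this size. If significant effects oppose each other, report the change as unresolved and try the other reporter.

Fluorescent reporter imaging is preferable if few cells are transduced or the population desynchronizes quickly, although phototoxicity needs checking. If transduction fails, qPCR of BMAL1 and NR1D1 every four hours for 48 hours, in duplicate for both conditions, uses 52 wells and can establish rhythmicity and large phase shifts.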